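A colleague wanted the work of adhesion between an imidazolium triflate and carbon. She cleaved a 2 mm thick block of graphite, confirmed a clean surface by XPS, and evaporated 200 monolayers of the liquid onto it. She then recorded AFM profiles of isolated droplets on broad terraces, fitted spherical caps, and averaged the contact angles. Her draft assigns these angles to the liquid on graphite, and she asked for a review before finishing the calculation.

The assignment is sound, and she can go ahead.

A dose this large would raise a concern if the carbon were a thin evaporated coating on another material. An ionic liquid can lift or displace such a coating, leaving droplets on the support even though XPS showed full coverage beforehand. Her specimen, however, is a 2 mm block of graphite. It is carbon throughout, with no deposited film to detach and no different support to uncover. She has no need to search for a dose that a coating would survive.

The usual calculation applies. For each cap of height H and base radius a, the contact angle is θ = 2 arctan(H/a). The work of adhesion follows from W = γ(1 + cos θ), where γ is the liquid's surface tension at the measurement temperature. She should report the dose, the droplet sizes, and the spread of angles, as for any AFM wetting measurement. The profiles she already has are suitable for this.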